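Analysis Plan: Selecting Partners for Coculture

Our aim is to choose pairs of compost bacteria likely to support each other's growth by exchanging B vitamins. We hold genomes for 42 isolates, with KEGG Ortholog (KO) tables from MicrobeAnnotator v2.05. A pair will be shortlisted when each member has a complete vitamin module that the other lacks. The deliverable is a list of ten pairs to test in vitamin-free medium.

These tables arise from matching proteins to KOfam profiles, some built from too few sequences to have score thresholds. The annotator admits any match to those, which could create false vitamin donors.

Before pairing isolates, we will therefore drop every KO without a numeric threshold in our release, treating modules that depend on them as unassessed.

To limit false recipients, we will revisit unfiltered hits for unannotated proteins, accepting a KO only if it is the sole one matched at half its threshold or better with E ≤ 1e-5. Pairs will be chosen from the recalculated completeness.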